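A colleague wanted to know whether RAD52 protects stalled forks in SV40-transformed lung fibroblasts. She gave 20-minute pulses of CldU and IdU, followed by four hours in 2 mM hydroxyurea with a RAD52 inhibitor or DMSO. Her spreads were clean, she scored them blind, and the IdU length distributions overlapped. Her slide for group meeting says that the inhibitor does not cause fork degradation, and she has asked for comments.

Most people would first count more fibres or prolong the hydroxyurea treatment. Neither addresses the weakness here. If MRE11 removes just one strand from a reversed arm, its labelled partner still gives a full-length tract, however many are counted. Longer stalling also brings double-strand breaks, whose resection confuses the result.

She should instead remove any surviving single strand with S1 nuclease. After treatment, she should extract the attached cells for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100. Following rinses in PBS and zinc-containing S1 buffer at pH 4.6, matched dishes receive 20 U/mL enzyme or none for 30 minutes at 37°C. She can then wash, scrape, pellet and spread. The design needs unstalled cultures and 50 µM mirin arms too.

If inhibitor tracts fall below DMSO tracts only after digestion, and mirin restores them, degradation is the likely explanation. Non-denaturing staining of nascent IdU helps distinguish it from gaps. For now, her slide should say only that undigested lengths were unchanged.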